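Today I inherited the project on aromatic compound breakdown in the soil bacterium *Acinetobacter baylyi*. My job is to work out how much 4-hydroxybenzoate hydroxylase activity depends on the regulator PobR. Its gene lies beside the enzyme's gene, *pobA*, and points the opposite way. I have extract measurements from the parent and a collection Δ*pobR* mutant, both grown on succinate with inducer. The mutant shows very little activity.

This is the answer I expected, which makes it easy to accept too quickly. With the genes so close, the deletion could have taken part of *pobA* or its promoter. More extracts wouldn't tell me, because they would all share the defect.

I don't know how common such overlaps are, so I need to check this particular strain. I'll match the homology arms of its construction primers to the parent sequence and see what the current annotation places between them on either strand, including binding sites. If nobody kept the primer records, I'll sequence both junctions.

Should *pobA* or its control region be damaged, I'll label the old data as a combined disruption. Then I'll remove only an internal part of *pobR*, leave the intergenic DNA alone, and confirm the new junctions.

With a clean mutant, my estimate is (parent − Δ*pobR*) / (parent − Δ*pobA*). That assumes other enzymes contribute equally in each strain. If I doubt it, I'll measure the regulator mutant's background in a double knockout. I also want an unrelated knockout as a marker control, and rescue by *pobR* alone on a plasmid.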